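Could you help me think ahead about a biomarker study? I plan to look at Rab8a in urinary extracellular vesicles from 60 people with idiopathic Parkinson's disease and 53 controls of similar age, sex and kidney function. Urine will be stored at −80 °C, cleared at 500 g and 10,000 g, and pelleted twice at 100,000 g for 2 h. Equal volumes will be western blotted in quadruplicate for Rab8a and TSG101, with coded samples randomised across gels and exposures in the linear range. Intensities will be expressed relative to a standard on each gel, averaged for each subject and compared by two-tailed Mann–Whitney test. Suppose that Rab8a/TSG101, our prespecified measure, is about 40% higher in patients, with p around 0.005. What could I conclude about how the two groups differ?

A few extreme readings could inflate a mean, but the Mann–Whitney test uses ranks. Among 113 people, one or two outliers can move the statistic only modestly and could not create p around 0.005 from otherwise indistinguishable groups. The 40% is best reported as a difference in medians or geometric means.

The denominator deserves more thought. Urine dilution and overall pellet recovery affect both proteins and should largely cancel, while the common standard and randomised loading keep gel effects from tracking diagnosis. Biological differences in TSG101 would not cancel, however. Roughly 30% less TSG101 per vesicle would give the same ratio with Rab8a unchanged. Nothing here suggests such a fall, and similar age, sex and kidney function remove the obvious causes, but the two signals are worth reporting separately.

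The supported conclusion is that urinary vesicle preparations from these patients contain about 40% more Rab8a relative to TSG101 than those from comparable controls, a difference unlikely to be due to chance. This is a group-level association with treated or untreated disease as sampled. It does not by itself establish greater daily Rab8a excretion, altered phosphorylation or useful diagnostic accuracy in individuals.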